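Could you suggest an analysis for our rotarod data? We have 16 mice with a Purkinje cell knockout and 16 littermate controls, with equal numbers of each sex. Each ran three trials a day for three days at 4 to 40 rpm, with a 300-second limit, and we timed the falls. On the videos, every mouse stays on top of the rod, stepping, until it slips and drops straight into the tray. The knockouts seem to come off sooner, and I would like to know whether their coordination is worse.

Use latency to fall as you recorded it.

That measure becomes ambiguous when mice grip the rod and ride around with it. The time then includes both keeping pace and hanging on, and you would have to score the first full revolution and count the rotations to see where the groups diverge. Your videos show mice stepping until they drop. Their walking time and fall time are the same, so there is nothing to rescore.

1. Make a table with one row per trial, giving the mouse, genotype, sex, day, trial and latency. Mark any trial that reached 300 seconds.
2. Plot each animal's latencies across the nine trials, along with the genotype means.
3. Look at how often mice reached the limit. If many trials did, the ceiling may be shrinking the difference, and you should add a faster ramp, such as 8 to 80 rpm.
4. Fit a repeated-measures ANOVA or mixed model with genotype and sex as between-animal factors and trial as the repeated factor. Your sample size is the number of mice.
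5. Report the genotype difference in seconds with its 95% confidence interval.
6. Assess motor learning separately, by comparing improvement across trials. Knockouts can start lower and still improve as quickly as their littermates.
7. Compare body weights, because a size difference can affect rotarod performance.

If the analysis supports earlier falls, you can say that the knockouts keep pace for less time, which is consistent with impaired coordination. Any claim about strength would need its own measurement, such as grip strength or wire hanging. In your methods, state that trials ended at a fall or at 300 seconds and that the videos showed no passive rotations.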